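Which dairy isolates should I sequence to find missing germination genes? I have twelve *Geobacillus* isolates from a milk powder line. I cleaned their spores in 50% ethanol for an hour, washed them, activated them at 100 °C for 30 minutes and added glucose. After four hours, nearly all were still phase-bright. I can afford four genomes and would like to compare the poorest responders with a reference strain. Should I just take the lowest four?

Don't choose from these counts, because your preparation can make a good germinator look defective. Ethanol activates these spores, and so does boiling, but ethanol followed by boiling leaves sugar-triggered germination at about 5% or less. The wash between them does not prevent this.

Measure the phenotype again with just one activation:

1. Grow three independent spore crops per isolate for four days at 55 °C, and wash them in water.
2. Divide each into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Follow ethanol with four water washes, and heat with cooling on ice.
3. Incubate at 55 °C with and without 100 mM glucose.
4. Count 100–150 spores at zero and four hours, scoring dark and grey ones as germinated. Values below about 5% cannot be quantified or ranked.

An isolate that responds after either single treatment has working glucose germination machinery. Those that fail after both, yet form colonies on rich agar, are better sequencing candidates. The effect is documented in few strains, so the doubly treated portions will tell you whether yours share it.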